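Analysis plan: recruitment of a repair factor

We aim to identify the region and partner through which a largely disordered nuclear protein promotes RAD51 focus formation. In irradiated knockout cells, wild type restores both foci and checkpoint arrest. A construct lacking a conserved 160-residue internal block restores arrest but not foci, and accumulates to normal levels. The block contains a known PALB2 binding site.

The existing mutant will be described only as defective in focus formation. Its deletion could have incapacitated an adjacent element, whatever its abundance or checkpoint function.

The primary analysis will combine two series in one isoform. Abutting 20-residue deletions will span the block and both flanks, and inactive ones will be subdivided. Tagged, nuclear-targeted truncations from each end will define the smallest working fragment and test whether the block is dispensable.

Retained activity will equal (mutant − empty vector)/(wild type − empty vector), using same-experiment controls. Replicate scatter will separate partial from absent activity.

An inactivating deletion within the block will support the original assignment. If losses occur only in a flank that also functions independently, we will assign activity to that flank.

Every required segment will receive scrambled and unrelated substitutes of unchanged length. Foci and arrest will be classified separately, with rescue denoting probable spacing and failure denoting probable sequence dependence.

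We will accept the map once substitutes are tested and the required segment falls inside the smallest working fragment, which must remain damage-responsive. Partner testing will follow, using several contact mutations with binding loss confirmed in cells.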